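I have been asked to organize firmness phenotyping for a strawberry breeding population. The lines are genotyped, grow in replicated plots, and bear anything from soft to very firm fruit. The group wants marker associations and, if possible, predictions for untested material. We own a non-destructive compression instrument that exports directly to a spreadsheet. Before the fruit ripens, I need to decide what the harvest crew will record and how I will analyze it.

What I need is a phenotype that separates genotypes, and an objective, continuous reading does not guarantee that. Compression can miss loci that trained hands pick up, possibly because it mixes skin and flesh with berry size and turgor. An allele can also strengthen one tissue while weakening the other. So my main decision is to score skin and flesh separately by hand and treat the instrument as secondary.

First I will train the crew together. A thumb rub rates skin from 1, very fragile, to 9, very strong. A gentle squeeze rates flesh from 1, very soft, to 9, very firm.

We will assess ripe primary or secondary berries the day they are picked. Three per plot across five replicates should do. Each berry goes through the instrument before our fingers soften it, and its record gets both scores, the assessor and the picking date.

For each trait I will fit score = genotype + picking date + assessor + error, with genotype fixed and date and assessor random. I will check those random terms and block by likelihood ratio tests, since date may soak up block differences. The adjusted genotype means go forward, weighted by replication. If I need plot values, plot replaces genotype.

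Then I can judge the methods. I will calculate H² = Vg/(Vg + Ve/r), where Vg is genotypic variance, Ve is residual variance and r is the replicate count. I will also train on a random 80% of genotypes, correlate predictions with the means of the other 20%, and repeat about 100 times. Hand scoring stays unless the instrument at least ties on both measures. Merely correlating with our scores will not qualify it. If many loci contribute, I will recommend genomic prediction over single markers.

That comparison matters because support for this approach is still thin. Fingers may struggle among uniformly firm lines, and more berries or steadier temperatures might help the instrument.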